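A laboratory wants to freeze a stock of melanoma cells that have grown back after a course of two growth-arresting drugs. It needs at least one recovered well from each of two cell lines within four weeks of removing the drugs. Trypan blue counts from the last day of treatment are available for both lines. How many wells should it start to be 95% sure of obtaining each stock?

Suppose a well holds N dye-excluding cells, each with probability f of founding a visible population by the deadline. If founders are rare and independent, their number is approximately Poisson with mean Nf. The well therefore recovers with probability p = 1 − exp(−Nf).

Staining estimates N but does not measure f, because an arrested cell can keep its membrane after losing the ability to divide. Since f can differ enormously between lines, the line with larger N can have smaller p.

We must therefore measure p directly. For each line and schedule, wash m independent pilot wells, inspect them weekly, and count the x that regrow by week four and survive passage. Include controls given only the first drug. Then estimate p as x/m, with a binomial interval.

All n new wells fail with probability (1 − p)^n, so we require n ≥ ln(0.05)/ln(1 − p). If p were 0.25, that would mean 11 wells. Small pilots give rough estimates, so recalculate at the interval's lower end.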